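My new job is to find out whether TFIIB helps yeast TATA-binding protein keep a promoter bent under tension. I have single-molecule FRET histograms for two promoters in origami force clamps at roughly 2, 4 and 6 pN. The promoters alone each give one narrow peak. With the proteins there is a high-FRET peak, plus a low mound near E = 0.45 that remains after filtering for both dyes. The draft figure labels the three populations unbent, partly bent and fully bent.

I cannot justify "partly bent" yet. A background that needs both protein and origami would pass every check made so far. The deciding measurement is each labelled promoter as a free duplex, with and without the proteins, using identical buffer, concentrations and burst selection. That also shows where the true bent peaks lie. I will add a clamp with its spring cut for zero force.

If the mound is absent from the duplexes but persists across promoters, protein mixtures and forces, zero included, I will fit it as background. I will take its Gaussian area from normalised histograms with well-separated outer peaks, hold that constant, and calculate f = A_bent/(A_bent + A_unbent).

Counting a background share m as bent adds m(1 − f). If m were 0.10, a true 20% would read as 28%, making the complex look too resistant to tension. I will check residuals, vary the fixed area and report the controls.

If the mound appears on a duplex or follows force or TFIIB, I will leave it free and examine dye effects, fast exchange or a real intermediate.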